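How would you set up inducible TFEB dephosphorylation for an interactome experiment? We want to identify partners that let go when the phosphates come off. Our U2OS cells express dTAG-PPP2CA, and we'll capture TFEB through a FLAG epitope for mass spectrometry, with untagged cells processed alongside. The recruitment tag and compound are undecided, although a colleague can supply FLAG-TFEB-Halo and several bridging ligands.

Best answer: Background binders are what people usually fear, but your untagged cells will identify those.

I'd pay more attention to the fact that your switch binds your bait. A reagent intended to change a protein's chemistry may also change how much of it survives, and then everything measured through that protein changes with it. If treated cells contain less TFEB, its partners will be scarcer in the eluate. You could publish a long list of supposedly phosphate-dependent interactions without having removed any phosphate.

That makes your colleague's construct a poor starting point. In these cells, the chloroalkane bridges HDPIC and PhosTAC7 lower TFEB-Halo levels with increasing dose and give no sign of dephosphorylation on a gel. Perhaps covalent labelling destabilises the fusion, or the enzyme is badly positioned, but neither idea is established. The same PPP2CA works rapidly when non-covalent BDPIC joins it to bromoTAG-fused TFEB.

Build that version and validate it on a small scale. Titrate BDPIC around 100 nM for two hours in lines with comparable active phosphatase, inactive H118Q or dTAG alone. Measure the complete TFEB smear against a loading control, and judge mobility against lambda-treated lysate, which runs about 20 kDa lower. Scale up for mass spectrometry at a dose that preserves the bait and shifts it only in the active line.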